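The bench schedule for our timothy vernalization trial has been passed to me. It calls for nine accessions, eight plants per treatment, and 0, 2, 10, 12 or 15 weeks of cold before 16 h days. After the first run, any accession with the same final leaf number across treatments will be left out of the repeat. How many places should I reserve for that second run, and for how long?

My booking depends on a filter, and the filter uses a substitute for the trait we care about. A substitute that can stay level while the trait changes will reject real responders. Once they are out of the trial, later replication can't expose the error.

Here leaves are substituting for flowering, as they do successfully in winter cereals. Timothy plants can have few leaves without ever flowering, possibly because the shoot stalls or side tillers take over. The filter would shrink the repeat too far, and could discard accessions with an absolute need for cold.

Since timothy often responds strongly in heading with little change in leaf number, I won't let flat counts exclude anything. I'll reserve all 360 places again, for about 100 days at 15–20 °C, with chilling staggered so that everything reaches the bench together. The repeat matters because heading itself can vary between runs.

Each run needs labour for heading dates, a tally of non-heading plants, and sorting main and side tillers into vegetative, elongating and generative. I'll also book a bench screened from neighbouring lamps and label every result as 16 h, because at 20 h northern material can flower without the cold it otherwise requires.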